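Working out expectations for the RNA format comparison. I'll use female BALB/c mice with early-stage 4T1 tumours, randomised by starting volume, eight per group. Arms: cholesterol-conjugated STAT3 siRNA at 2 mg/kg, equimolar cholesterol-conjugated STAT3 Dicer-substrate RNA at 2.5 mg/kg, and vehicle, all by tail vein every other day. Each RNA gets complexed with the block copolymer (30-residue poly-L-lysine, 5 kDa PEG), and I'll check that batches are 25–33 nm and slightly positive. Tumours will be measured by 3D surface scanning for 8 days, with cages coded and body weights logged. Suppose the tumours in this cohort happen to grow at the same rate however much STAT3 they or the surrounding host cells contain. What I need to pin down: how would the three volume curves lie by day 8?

The control is vehicle alone, with no inactive RNA complex, so any effect of the polymer, cholesterol or duplex itself would appear in both RNA arms and look like STAT3 silencing. Since growth in this cohort does not depend on STAT3, such an effect is the main remaining way for the curves to separate. The question is whether it could be large enough at these doses.

A 20 g mouse receives about 40–50 µg of RNA per injection, four or five times in all. At a charge ratio giving slightly positive particles, the polymer dose is probably a few mg/kg. Polylysine can damage membranes, but this chain is short, PEG-shielded and largely neutralised by RNA, and only a small fraction of the dose will reach the tumour. The attached cholesterol amounts to roughly a microgram per injection, which is negligible beside what already circulates.

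Innate immune stimulation is the most credible route, because some duplexes trigger interferon through endosomal receptors. To shift the curves, though, it would have to be strong and sustained enough to restrain an aggressive, poorly immunogenic tumour within 8 days. A transient cytokine response to these short duplexes is unlikely to do that. With eight mice per group and ordinary tumour scatter, volumes would probably need to differ by roughly a quarter or more to separate convincingly. The weight logs will show any toxicity severe enough to slow growth by making the mice ill.

I therefore expect all three curves to rise together and overlap at day 8, probably at several times the starting volume. The siRNA, Dicer-substrate and vehicle groups should differ only by animal-to-animal scatter, with no consistent ranking. Even if one format silences STAT3 much better than the other, tumour volume in this cohort will not show it.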